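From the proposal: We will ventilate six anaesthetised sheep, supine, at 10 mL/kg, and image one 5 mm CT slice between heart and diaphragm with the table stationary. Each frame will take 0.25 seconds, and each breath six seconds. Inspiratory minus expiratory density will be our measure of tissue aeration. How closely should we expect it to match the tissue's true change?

Review: Most readers will worry about temporal blurring, but 24 frames per breath should resolve both extremes adequately.

My concern is that the measuring position is fixed while the material slides past it. If that material varies along its line of travel, a change of place gets recorded as a change of state. Geneticists meet this when measuring new DNA at one site near a replication origin: a deletion pulls the site closer to the peak, and the origin seems stronger.

Here the descending diaphragm draws more cranial lung into the slice. One might expect that lung to be airier, but in pigs density at this level can rise towards the hila by about 3 HU/mm. The incoming tissue then hides roughly 5–15 HU of the inspiratory fall. I suspect that you would likewise underestimate aeration, although sheep may differ and even the pig results vary between laboratories.

Please check by acquiring three adjacent slices simultaneously during ventilation, excluding large vessels and bronchi consistently. Regress inspiratory density on position to get the gradient g, positive when density rises cranially. Register expiratory to inspiratory volume scans to get the mean caudal displacement d. Estimate tissue change as observed change − g × d. This correction is not directly validated, so compare it with tracked tissue in the volume scans. If g is positive, describe the uncorrected fall as conservative.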